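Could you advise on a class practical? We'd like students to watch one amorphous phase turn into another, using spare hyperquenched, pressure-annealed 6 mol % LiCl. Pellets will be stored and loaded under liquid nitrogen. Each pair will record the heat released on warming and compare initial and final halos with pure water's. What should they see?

Premature warming would be most people's concern, but your handling under nitrogen covers it. The weakness is that a before-and-after comparison skips the event itself. Compacted glass can spring back gradually when its molecules start moving, giving off heat without any change of phase.

Your students should see a convincingly water-like halo shift and an exotherm around 140 K. In these pellets that is probably relaxation falling at a coincidental temperature, so they could learn to recognise polyamorphism from a sample that lacks it.

Reports from different groups conflict, so try a pellet first, beside pressure-annealed water and a concentrated solution. Heat at 30 K/min just through the exotherm, anneal for half an hour at 128 K, cool and reheat. Two distinct glass transitions, the dense one near 120 K, indicate polyamorphism. The same large step near 140 K on both heatings points to relaxation, although seeing it only on reheating does not. Confirm with diffraction at 2 K intervals, then have the students compare both heatings themselves.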